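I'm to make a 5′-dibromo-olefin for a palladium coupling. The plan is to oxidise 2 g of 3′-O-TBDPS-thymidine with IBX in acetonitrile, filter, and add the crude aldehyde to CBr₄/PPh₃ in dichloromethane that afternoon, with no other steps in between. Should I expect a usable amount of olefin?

I'll be making an aldehyde in a molecule with an unmasked base, and a reactive intermediate can be lost to its own neighbour if the shape allows. This sequence largely fails on 2′-O-methyl- and 2′-fluorouridine, leaving a polar dead end unless N3 is benzoylated first. The suggested reason is that their 2′-substituent puckers the sugar and brings aldehyde and uracil together.

My compound, though, is thymidine. It has no such substituent and, more decisively, is known to go through both steps with its base free. I expect the olefin as the main product. I'll oxidise as planned, premix 2 equivalents of CBr₄ with 4 of PPh₃ at 0 °C, add the aldehyde dropwise, and stir for two hours at room temperature.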